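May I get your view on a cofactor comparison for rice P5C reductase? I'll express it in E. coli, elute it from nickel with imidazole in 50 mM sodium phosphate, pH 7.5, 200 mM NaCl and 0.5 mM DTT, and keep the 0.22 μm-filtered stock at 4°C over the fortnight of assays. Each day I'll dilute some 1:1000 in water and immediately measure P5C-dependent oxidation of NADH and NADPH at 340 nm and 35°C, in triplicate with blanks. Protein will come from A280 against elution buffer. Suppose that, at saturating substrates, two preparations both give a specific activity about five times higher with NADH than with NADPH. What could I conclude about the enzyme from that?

My first thought is whether the storage buffer could favour one cofactor, since salts can affect the two reactions differently. But a 1:1000 dilution leaves only 0.2 mM NaCl, 0.05 mM phosphate and probably under 0.5 mM imidazole, before further dilution in the assay. That is far too little to plausibly produce a fivefold difference.

Could the enzyme decay over the fortnight, or in water? Some might, but losing active molecules lowers both rates together, as does overestimating protein by A280. To distort the ratio, ageing would have to alter one reaction selectively and severalfold. That seems unlikely, and the daily paired measurements would show the drift.

So I'd conclude that, under these assay conditions, the enzyme turns over about five times faster with NADH than with NADPH at saturation. Both cofactors have essentially the same extinction coefficient at 340 nm, so the rates compare directly. I wouldn't extend that to tighter NADH binding, greater catalytic efficiency or preferential use in rice. A much lower Km for NADPH could outweigh its slower turnover, so those claims need Km values and, for the cell, realistic nucleotide and salt concentrations.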